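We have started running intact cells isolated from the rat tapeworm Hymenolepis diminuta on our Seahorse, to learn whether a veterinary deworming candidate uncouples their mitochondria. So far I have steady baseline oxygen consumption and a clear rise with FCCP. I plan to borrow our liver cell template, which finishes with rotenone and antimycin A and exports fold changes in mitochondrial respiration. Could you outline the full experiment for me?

Your template subtracts whatever survives rotenone and antimycin A as non-mitochondrial, which is valid only if those drugs stop respiration in your cells. Intact germinal layer cells of another tapeworm, Echinococcus multilocularis, can show no response to them while still responding to uncouplers. Subtraction then leaves almost nothing, and fold changes become erratic. That observation comes from one laboratory and may not apply to Hymenolepis, so let a pilot decide.

1. Compare rotenone plus antimycin A with vehicle on your cells, and test the same stocks on your liver cells, which should fall to roughly 20–30% of baseline.
2. If the worm cells drop to a clear plateau, keep the usual correction. If only the liver cells drop, remove both the injection and the subtraction. The mitochondrial share is then unknown, and a candidate's effect need not be abolished by the inhibitors to be real. If neither drops, replace the stocks.
3. Titrate FCCP, starting with 0.05–1.6 µM. Find the candidate's peak separately, since it may need several times more.
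4. Record baseline and inject oligomycin, with 1.5 µM as a starting concentration. Then give separate wells candidate, FCCP or matched DMSO.
5. For inhibitor-insensitive cells, take the readings on either side of that last injection and calculate **(rate after − rate before) / rate before**. Make sure the earlier rate is well above that of cell-free wells.
6. Include both controls on every plate, repeat with at least three independent isolations, and report concentrations alongside responses.
7. Treat fresh cells for an hour with candidate, initially at 10 µM, or with either control. Add 0.1 µM TMRE for 30 minutes, wash, and image about 30 cells or clusters per condition. Divide the integrated fluorescence of each by its area.

Faster oxygen consumption together with dimmer TMRE, which indicates lost membrane potential, would support uncoupling.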